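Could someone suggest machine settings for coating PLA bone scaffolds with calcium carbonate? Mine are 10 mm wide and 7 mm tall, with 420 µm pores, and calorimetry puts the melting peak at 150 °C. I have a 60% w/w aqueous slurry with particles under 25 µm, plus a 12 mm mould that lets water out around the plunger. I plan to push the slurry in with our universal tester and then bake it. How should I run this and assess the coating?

The usual choice is a compression test speed of 1–5 mm/min, which reaches the target force but leaves a scarce coating. The likely cause is that water drains away until the slurry is too stiff to enter, even though the pores dwarf the particles. A 5 mm stroke allows five minutes of drainage at 1 mm/min, against three seconds at 100 mm/min.

1. Weigh your dry scaffolds and measure their pores. Crush a spare and choose a peak force below yield. Nominal pressure is force divided by bore area, so 1200 N in your mould would be about 10 MPa.
2. Add about 1 mL of slurry to the scaffold in the mould. **Press in displacement control at 100–200 mm/min all the way to the target force, then stop.** Expect no benefit from going faster. Check overshoot on a spare, and lower the stop trigger before giving up any speed.
3. Keep the packed powder around the scaffold so that it supports the softened struts.
4. Heat at 155 °C for 45 minutes. Stretching this to an hour narrows the pores considerably.
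5. Cool, sonicate in water for 30 minutes, and dry.
6. Divide mass gained by final mass to get the coating fraction, and halve the reduction in pore width to get thickness. Expect roughly 6–8% and 10–30 µm.
7. Section one scaffold to confirm that the interior is coated. Threshold electron micrographs to estimate coverage, which should be around 60%.

If coverage is poor, look at speed before altering force or slurry. Seeing water come out does not prove that the pores filled.

The evidence for the slow-speed failure is preliminary, and drainage remains a hypothesis. Since your mould clearance may differ, try several speeds with force and heating fixed, and pick one where mass gain has levelled off.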